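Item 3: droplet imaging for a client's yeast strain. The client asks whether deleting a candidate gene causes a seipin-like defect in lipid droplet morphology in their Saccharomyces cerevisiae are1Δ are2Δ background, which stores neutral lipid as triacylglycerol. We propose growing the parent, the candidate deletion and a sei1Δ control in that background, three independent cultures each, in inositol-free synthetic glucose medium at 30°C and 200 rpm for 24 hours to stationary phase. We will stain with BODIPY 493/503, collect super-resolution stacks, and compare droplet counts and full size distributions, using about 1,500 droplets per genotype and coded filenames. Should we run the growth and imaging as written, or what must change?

The classic yeast seipin phenotype was defined in cells storing both triacylglycerol and steryl esters, and its appearance depends on the medium. Inositol-rich conditions favour clusters of small droplets, whereas low inositol favours a few supersized ones. The proposed medium and stationary-phase harvest therefore favour the form that is easiest to measure, with ample stored lipid to reveal it.

Removing both sterol acyltransferases is the main departure from that setting. It would matter if the defect depended on steryl esters, but seipin organises triacylglycerol into nascent droplets, and Dga1 and Lro1 remain to make it. The parent should still form droplets, and losing Sei1 should still disturb them. Because the sei1Δ control shares this background, the comparison does not rely on appearances in ordinary wild-type cells.

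Inositol omission could mislead if the candidate were an auxotroph, but nothing stated suggests that, and failure to grow would be obvious before imaging. Some phospholipid synthesis mutants also make giant droplets in this medium. That limits claims about mechanism, but the client has asked about morphological resemblance, which the design tests directly. Adding inositol would weaken the most distinctive feature of the positive control.

BODIPY 493/503 stains triacylglycerol droplets well without steryl esters. Tight clusters can be mistaken for single large droplets, but super-resolution stacks reduce that error and avoid sizing from off-centre sections. Full distributions, together with counts, will capture a mixture of tiny and giant droplets that a mean diameter could hide. About 500 droplets from each of three independent cultures should reveal a defect approaching that of sei1Δ and show whether it repeats, while coded filenames guard against biased scoring.

Run the growth and imaging as written. I am confident that the sei1Δ control will separate from the parent under these conditions, giving a sound reference for judging whether the candidate deletion has seipin-like droplet morphology.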